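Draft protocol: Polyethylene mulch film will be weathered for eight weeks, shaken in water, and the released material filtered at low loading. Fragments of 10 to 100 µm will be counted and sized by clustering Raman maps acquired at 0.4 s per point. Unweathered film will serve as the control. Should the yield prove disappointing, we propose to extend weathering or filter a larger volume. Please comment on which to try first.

Comments: Both fallbacks keep a method in which anything unrecognised counts as absent. Since weak signals tend to lie at the periphery of objects, such methods pare them down and overlook the faintest altogether. Supplying more objects leaves that bias intact.

Here, unassigned fragment edges could make a crumbling film seem stable, and heavier loading would merge neighbours. Rapid maps can underestimate number and, more severely, area. Findings vary among laboratories, so test this on the existing filters first.

1. Clamp each filter flat and photograph it in darkfield, giving the smallest target more than about 50 pixels.
2. Outline particles by local thresholding, validated against several hand-marked images.
3. Identify each from about 20 s of signal near its centre.
4. Overlay the map, rejoin split regions, and compare its totals with the confirmed optical ones.
5. Report the optical count and area of confirmed polyethylene, extending weathering only if these are also low.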